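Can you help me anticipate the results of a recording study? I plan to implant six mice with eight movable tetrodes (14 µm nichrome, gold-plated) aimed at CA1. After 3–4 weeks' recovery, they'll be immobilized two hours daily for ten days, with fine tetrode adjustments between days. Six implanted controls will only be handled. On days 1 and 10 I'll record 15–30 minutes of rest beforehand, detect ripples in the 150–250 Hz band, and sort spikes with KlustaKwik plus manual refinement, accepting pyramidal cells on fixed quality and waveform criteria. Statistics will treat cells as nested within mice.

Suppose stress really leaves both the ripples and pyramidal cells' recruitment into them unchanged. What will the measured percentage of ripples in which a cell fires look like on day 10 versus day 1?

Measured participation depends on catching both the spikes and the ripples, so I would first consider whether recording quality might decline. Missed spikes would lower participation, especially as cells often fire only once or twice per ripple. However, turning 30% into 24%, for example, would require losing at least roughly a fifth of ripple spikes across accepted units. After three to four weeks of recovery, the acute tissue response has largely settled, and you can reposition tetrodes and reject poor clusters by fixed criteria. Deterioration is therefore more likely to cost you some units than to cause that much systematic spike loss. Adjustments will change which cells you sample, but should have no strong directional effect if you stay in the pyramidal layer.

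The other possibility is that mice sleep more by day 10 as they habituate, since ripples differ between sleep and quiet waking. This would need a substantial change in the mix of states, and the handled controls share the same habituation. Recording before immobilization also avoids its immediate aftereffects. I would expect a small influence, which comparing similar rest states would reduce further.

If stress changes neither ripples nor recruitment, the percentage should look about the same on days 1 and 10, in both stressed and control mice. Expect broad, right-skewed, overlapping distributions, with most cells firing in a minority of ripples and individual mouse averages moving a little either way. Because the tetrodes move, this will be a comparison of populations, without assuming that the same neurons were recorded twice.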